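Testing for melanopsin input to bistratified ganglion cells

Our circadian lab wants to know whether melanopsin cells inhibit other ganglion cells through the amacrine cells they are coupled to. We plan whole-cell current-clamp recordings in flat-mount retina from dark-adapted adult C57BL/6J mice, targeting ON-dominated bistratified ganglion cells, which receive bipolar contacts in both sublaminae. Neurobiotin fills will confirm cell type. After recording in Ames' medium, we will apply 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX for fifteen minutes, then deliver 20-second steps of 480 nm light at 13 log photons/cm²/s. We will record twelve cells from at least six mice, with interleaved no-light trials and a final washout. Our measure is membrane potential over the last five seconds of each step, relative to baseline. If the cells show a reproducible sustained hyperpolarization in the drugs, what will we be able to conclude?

Your interpretation depends on the drugs silencing all rod and cone signaling, because 480 nm light at that intensity stimulates those photoreceptors as well as melanopsin. The contacts in the OFF sublamina make this especially important. Light hyperpolarizes OFF bipolar cells and reduces their glutamate release, so any surviving transmission could hyperpolarize your cell by withdrawing tonic excitation.

L-AP4 at 100 μM should suppress the ON pathway well, but I am less sure of the OFF block, and results differ between laboratories on whether any OFF signaling survives this cocktail. DNQX is competitive, and the kainate receptors on many OFF bipolar cells face high glutamate concentrations in darkness. DNQX and D-AP5 also act at the ganglion cell, which should make any leak small, but you may be interpreting only a few millivolts. Removing the dominant ON input could uncover just such a response, even in a cell that showed little OFF input beforehand.

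Other worries are already covered. The no-light trials address drift, washout checks for rundown, and the fills establish cell type. Measuring the last five seconds excludes brief transients, but it does not exclude cones, which can signal throughout a 20-second step. Nor does replication help here, since an incomplete block could be equally reproducible in all twelve cells.

You could therefore conclude that these cells have a sustained hyperpolarizing light response that survives this cocktail. Melanopsin would be a plausible source, particularly if the response builds slowly and outlasts the light by many seconds. I am confident, though, that your measure alone would establish neither that source nor synaptic inhibition, let alone a route through coupled amacrine cells.

I would run the experiment with one addition, the same protocol in melanopsin knockout mice on a matched background. If the hyperpolarization persists, residual rod or cone input is the likely explanation. If it disappears while responses before the drugs remain healthy, you have good evidence that it depends on melanopsin, and the coupling mechanism becomes worth testing next.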